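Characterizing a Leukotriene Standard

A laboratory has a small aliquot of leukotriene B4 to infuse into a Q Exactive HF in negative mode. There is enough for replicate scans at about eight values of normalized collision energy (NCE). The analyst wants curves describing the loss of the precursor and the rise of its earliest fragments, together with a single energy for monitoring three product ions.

Plan on only one setting below NCE 18, and concentrate the others just above that value. Although the instrument accepts settings down to 10, lipid mediator spectra on the HF are often almost constant up to about 18. Crowding the lowest settings therefore spends sample on copies of one spectrum and creates a flat stretch that smooth models can fit poorly. A floor on the applied energy would explain this behavior, but the cause is not established.

1. Acquire replicates at 10, 18 and 20. If 10 and 18 agree within scatter, measure nothing between them. If they differ, add low settings. If 20 matches both, seek the edge higher up.

2. Space the settings closely above the edge and more widely thereafter. For an edge at 18, a suitable full series is 10, 18, 20, 22, 24, 27, 32 and 40.

3. Extract each ion within 5 ppm and divide its intensity by the summed intensity of that scan.

4. Omit points below the edge and fit each ion to

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

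   E is NCE, s scales the height, δ is a shift, and μ and σ govern position and width. Keep σ and E+δ positive. Run bounded Levenberg-Marquardt least squares from a grid of starting values, retaining the fit with the lowest Akaike information criterion. More than four distinct energies are needed, and the entire plateau counts as one.

5. Inspect residuals against energy, especially at both ends. Dense Orbitrap data generally leave residuals under 0.1.

6. Report predictions only above the edge, and choose the assay energy that maximizes the product of the three fragment curves. If a fragment already exceeds the precursor on the plateau, call the crossover unresolved.

The figure of 18 has limited support. Repeat the first step for other masses, charges or instruments, and never apply it to QTOF or triple quadrupole voltages.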